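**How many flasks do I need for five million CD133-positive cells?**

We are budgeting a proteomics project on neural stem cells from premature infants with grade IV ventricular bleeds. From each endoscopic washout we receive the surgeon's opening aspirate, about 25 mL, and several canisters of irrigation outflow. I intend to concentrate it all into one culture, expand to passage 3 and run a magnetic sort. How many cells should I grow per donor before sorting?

**Best answer**

That depends on the CD133 fraction, which your pooling step would probably reduce. Confirm that the opening aspirate is taken before any irrigation, spin it alone at 370 × g for 10 minutes, and start your production culture from that pellet. Cultures from canister fluid are usually much poorer in CD133 cells, and they remain so after expansion.

Then use this formula:

Cells to grow = target ÷ (CD133-positive fraction × sort recovery).

For the undiluted aspirate, plan on a fraction near 0.6. If your column recovers half the positive cells, you need 5 million ÷ (0.6 × 0.5), or about 17 million. With irrigation fluid at roughly a quarter positive, you would need about 40 million. Divide by your usual harvest per flask, reseed at 12,000 cells/cm², and allow around four days per doubling.

These planning figures have limited support, vary greatly between infants and do not tell you which fluid gives more cells overall. Keep any canister culture as a separate reserve, and measure both by flow at passage 3 before ordering beads.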